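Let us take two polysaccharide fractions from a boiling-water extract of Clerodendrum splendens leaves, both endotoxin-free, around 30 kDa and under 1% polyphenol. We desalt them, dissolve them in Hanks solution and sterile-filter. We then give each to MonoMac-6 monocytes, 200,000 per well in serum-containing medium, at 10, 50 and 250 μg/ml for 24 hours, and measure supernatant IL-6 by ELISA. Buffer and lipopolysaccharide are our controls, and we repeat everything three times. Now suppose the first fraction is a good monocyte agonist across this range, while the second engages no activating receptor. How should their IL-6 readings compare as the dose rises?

We expect the first fraction to raise IL-6 as its dose rises, and the second to leave it near the buffer value. An agonist engages more receptors at higher concentration, driving more cytokine production, and 24 hours gives ample time for that to accumulate in the medium. A polymer that engages no activating receptor gives the cells no such signal.

We might wonder whether damage to the cells could upset this comparison. If the first fraction killed many monocytes early, its curve could fall at the top dose. If the second injured them, material from dying cells might stimulate the survivors. Either effect would need substantial toxicity, so we should ask what could cause it.

There is little here that could. At 30 kDa, 250 μg/ml is roughly 8 micromolar, osmotically negligible in a medium of about 300 milliosmolar. Desalting removes small contaminants, Hanks solution is physiological, and filtration removes microbes. Polyphenols amount to less than 2.5 μg/ml at the highest dose, and serum proteins will bind some of that. Water-soluble plant polysaccharides are themselves generally well tolerated at these concentrations. Moreover, monocytes make IL-6 on demand and hold little in store, so rupturing them would not release enough to imitate a good agonist. Losing a few cells would trim the first fraction's response without erasing its lead.

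Our original expectation therefore holds. The first fraction should give IL-6 above buffer at 10 μg/ml, more at 50, and more again at 250, unless the response is already levelling off through saturation. The second should stay at about the buffer level at all three doses, while lipopolysaccharide confirms that the cells can respond. Across our three repeats, the gap between the fractions should widen with dose until the first reaches its plateau.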